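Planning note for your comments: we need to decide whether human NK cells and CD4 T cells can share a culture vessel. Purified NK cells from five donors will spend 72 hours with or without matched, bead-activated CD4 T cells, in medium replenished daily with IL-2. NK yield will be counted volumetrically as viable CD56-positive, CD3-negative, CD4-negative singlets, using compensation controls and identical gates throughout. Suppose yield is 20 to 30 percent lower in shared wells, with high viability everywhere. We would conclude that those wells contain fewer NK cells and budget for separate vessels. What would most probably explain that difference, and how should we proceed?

Could a quarter of the NK cells really be missing? Activated T cells consume IL-2, but they also make it, and you replenish it daily. High viability argues against ongoing killing, although it cannot exclude slower division or earlier death. A real loss is possible, but I see no strong driver unless the wells are crowded.

Could the count mislead? Volumetric counting removes dilution by expanding T cells. Compensation handles spillover. Conjugates would fall outside the singlet gate, but one NK cell in four would have to stay attached through pipetting and staining. That seems high for autologous cells.

What about requiring CD4 negativity? A helper T cell carries tens of thousands of CD4 molecules. With a bright antibody, around a thousand can move a cell across a tight negative gate. So an NK cell needs only a few percent of one neighbour's supply. Can it get that much? NK cells take up membrane proteins from cells they touch, within minutes to hours, and these have three days. Activated human NK cells can also express some CD4 themselves. Either route would remove healthy NK cells from the count mainly in shared wells. Identical gates would not help, because the signal is real.

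Would I still recognise those cells? I expect them to be CD56-positive singlets with dim CD4 and perhaps a little acquired CD3. True T cells should be much brighter for CD3.

I therefore think the likeliest explanation is that NK cells have become CD4-positive and left your gate. I am moderately confident. Before budgeting, recount the same files without the CD4 exclusion, removing only CD3-bright cells. If the gap closes, confirm the recovered cells with NKp46 staining and share the vessel. Budget for separate vessels only if the deficit survives that recount.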